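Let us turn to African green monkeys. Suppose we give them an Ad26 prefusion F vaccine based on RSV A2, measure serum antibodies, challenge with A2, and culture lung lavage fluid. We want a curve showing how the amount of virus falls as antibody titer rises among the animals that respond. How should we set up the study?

First, pilot whether any responders will have virus to measure. Similarly vaccinated cotton rats that seroconvert almost never yield lung virus after A2, and tenfold more inoculum barely helps while tending to increase alveolitis. What works in those rats is a borderline vaccine dose plus RSV B Wash 18537. Nobody should assume that transfers to monkeys. So find a dose that seroconverts most but not all, and randomize animals to equal inocula of either strain, with mock-vaccinated controls confirming infection. If A2 often leaves culturable virus in responders, we keep it. If only B Wash does, we switch and size the study from that fraction.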